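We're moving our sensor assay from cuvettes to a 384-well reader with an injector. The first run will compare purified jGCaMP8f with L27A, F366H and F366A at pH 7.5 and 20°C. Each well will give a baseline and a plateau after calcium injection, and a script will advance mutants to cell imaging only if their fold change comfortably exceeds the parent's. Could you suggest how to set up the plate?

The customary well buffer has no magnesium, and with it your script could reject a mutant you would want in cells. Calcium-free jGCaMP8f glows more brightly in 2 mM magnesium while its plateau stays put, leaving about a quarter of its range. L27A behaves similarly, but F366H and F366A are much less affected. The ranking hardly moves, yet the margin over the parent, which is what your script tests, grows.

Fill the wells with 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂ at your stated pH and temperature. Use one protein concentration throughout, within 0.5–1 μM, and include parent wells and blanks. Read, inject saturating CaCl₂ without letting pH shift, and read again. Apply your cutoff to the blank-corrected plateau divided by the blank-corrected baseline. Export the plateau too, as F366H gives under half the parent's saturated signal.

A lead on the plate can shrink in some cell types. Image the mutants that pass alongside jGCaMP8f and GCaMP6f, using a physiological stimulus and 2–10 μM ionomycin, and keep whichever works best in your intended cells.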